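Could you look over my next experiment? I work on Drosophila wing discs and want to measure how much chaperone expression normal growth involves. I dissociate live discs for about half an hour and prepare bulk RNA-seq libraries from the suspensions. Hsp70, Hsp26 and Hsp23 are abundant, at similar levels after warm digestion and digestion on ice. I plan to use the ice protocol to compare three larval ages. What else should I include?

Include a direct measure of transcription during digestion. Ice does not abolish heat shock gene induction and can provoke its own response, so your transcripts could come from either growth or handling. Evidence for this is narrow, so check it with replicates at every age.

1. Dissociate for 30 minutes in darkness with 10 mM 4-thiouridine.
2. Run unlabeled digests to establish background, and lower the dose if labeling changes expression.
3. If possible, label intact larvae for 30 minutes and homogenize their discs promptly. Injection may itself cause stress.
4. Treat RNA with 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate at 50°C for 15 minutes. Quench with DTT and sequence.
5. Count T-to-C changes at base quality 20 or above, excluding sites with over 25% mismatches or under ten reads.
6. Calculate conversions per reference T sequenced, and flag genes five or more standard deviations above the mean.

Genes flagged only after dissociation were probably induced, while those also flagged in intact larvae may just turn over quickly. Base your age comparison on immediately homogenized discs.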